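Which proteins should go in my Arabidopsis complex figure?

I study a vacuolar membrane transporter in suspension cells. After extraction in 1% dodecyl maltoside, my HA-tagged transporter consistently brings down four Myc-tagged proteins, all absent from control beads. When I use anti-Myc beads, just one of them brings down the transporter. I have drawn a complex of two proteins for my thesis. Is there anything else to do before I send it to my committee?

The common rule is to count only partners that work in both directions, and its flaw is that true membrane subunits can fail the reverse test. Hidden tags or dissociation on the beads might be responsible, but whatever the cause, your three negatives settle nothing. Let native co-migration lead instead.

1. Prepare crude membranes and find mild detergent conditions that give a sharp transporter band on native PAGE. Run the candidates alongside and probe for HA and Myc. If the complex cannot survive the gel, you will need another approach.

2. Include cells without the relevant tag on every blot. Anti-HA can produce a high band of its own, which would look like one complex shared by all your lines.

3. If a candidate is missing at the transporter's position, lower the detergent before you retag it, remove it or call it an associated protein. Your 1% could strip one subunit while leaving the others assembled. Try a series reaching below 0.1%, blotting for both proteins. Consider the other terminus only if the band never appears.

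4. Repeat the IPs both ways with negative controls. Use roughly 1% of the input, 3–10% of the eluate to show capture, and all the rest to look for the partner.

5. Draw a protein as a subunit if it reproducibly co-migrates and specifically co-precipitates in either direction. Mark co-migration alone as provisional. If it still only co-precipitates after titration, describe it as associated.

6. For borderline proteins, use a knockdown of a known subunit, if you have one, and look for a lost native band or lower abundance. Run native and denaturing blots, as total protein may stay constant.

Labs report mixed results, including on how much detergent is too much, so check with your own extracts. Bear in mind that a tightly held client could also pass.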